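Why should the order of two steps matter? To measure cytokines in T cells from the dura, the mouse brain's outer covering, one must both stimulate and digest the tissue. Digesting first reportedly leaves fewer survivors, possibly because stressed cells tolerate stimulation badly. When isolation may alter cells, it can pay to do the critical step while the tissue is whole.

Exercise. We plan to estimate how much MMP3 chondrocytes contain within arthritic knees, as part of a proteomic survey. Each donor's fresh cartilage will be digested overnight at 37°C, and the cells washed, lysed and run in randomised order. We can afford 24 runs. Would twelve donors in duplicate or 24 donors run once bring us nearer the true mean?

Solution. Here too, cells go through isolation while able to react, and their state is captured only afterwards. The T cells show it in their survival, and chondrocytes in their proteins. MMP3 rises during digestion, so either design would overestimate it. More donors would only narrow the interval around the wrong value.

Capture the state in whole tissue instead. The T cells have to stay alive, but these cells don't, so fix the cartilage before digesting it, using 0.1% paraformaldehyde for 2 hours at 4°C. Haste and inhibitors are no substitute, because degradation continues. Fixed tissue still releases cells, with roughly 7,000 quantifiable proteins. Spend eight runs on four donors' split samples, fixed before or after digestion, expecting much less MMP3 in those fixed before. Spend the other sixteen on separate donors, all fixed first.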